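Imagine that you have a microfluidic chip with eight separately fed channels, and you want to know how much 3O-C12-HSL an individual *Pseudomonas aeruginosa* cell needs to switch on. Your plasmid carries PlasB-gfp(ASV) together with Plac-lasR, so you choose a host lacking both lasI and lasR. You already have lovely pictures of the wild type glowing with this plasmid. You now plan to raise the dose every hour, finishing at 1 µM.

You could spend that whole day filming dark cells. The lac cassette may deliver no measurable LasR activity, and your lovely pictures came from cells with their own receptor. So load a ΔlasI strain that retains lasR. Labs have had mixed outcomes here, which is why you should give both hosts solvent or 1 µM signal for about six hours before trusting the double mutant.

Now consider those hourly steps. Even with its degradation tag, this GFP can take some six hours to fall by half without growth. It needs hours to level off and longer to reset, so each step would inherit light from the last. Give each channel one dose, start with uninduced exponential cells, and film for six hours or more.

And why stop at 1 µM? Sensitivity varies too widely for that to be a safe ceiling. Reserve one channel for solvent and space the others logarithmically from 1 nM to at least 10 µM. Once you see a plateau, cluster the next chip's doses around the midpoint, scoring brightness, fraction ON and growth.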